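Read hastily, clean checks at the start and end of a lung allergy experiment would persuade me that the dye PKH26 stays in macrophages. In fact, dendritic cells can carry it briefly during allergen challenge, possibly from eating labelled cells. Neither check catches that.

My reading on T cell receptors has a similar twist. A sensitive receptor raises the marker CD69 faster than a weak one, but overnight both can reach the ceiling. The mechanisms are unrelated, yet each time something real has faded before the final sample.

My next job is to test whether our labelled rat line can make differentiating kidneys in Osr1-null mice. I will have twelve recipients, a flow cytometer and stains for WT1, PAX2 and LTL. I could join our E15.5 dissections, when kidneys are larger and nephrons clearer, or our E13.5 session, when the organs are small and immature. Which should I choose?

Choosing the clearer anatomy assumes that my result will keep. E15.5 is my final lung check or overnight plate, and the rescued embryo is the thing that might not last. Those examples cannot give me a deadline, but this system has a known one. Rescue needs about 30–40% rat cells in the tail, and those embryos don't get past roughly E14.5. I would find only kidneyless nulls and wrongly write off our line.

Unlike the immunologists, I can't solve everything by sampling sooner, because I also need mature tissue. So I'll take E13.5 and let the kidneys finish in a dish. I'll record viability and genotype, then plot kidney number against tail chimerism. The threshold rests on thin evidence, so I'll estimate my own. Some kidneys will go onto filters in DMEM with 10% serum for five to seven days before staining.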